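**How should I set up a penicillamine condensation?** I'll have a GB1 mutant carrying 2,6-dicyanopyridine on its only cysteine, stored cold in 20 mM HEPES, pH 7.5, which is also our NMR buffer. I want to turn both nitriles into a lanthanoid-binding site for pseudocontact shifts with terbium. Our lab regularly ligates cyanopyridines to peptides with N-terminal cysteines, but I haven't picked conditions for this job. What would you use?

**Best answer.** Tagging at several positions is the common fear, and having a single cysteine removes it.

Notice, however, that you're moving a familiar reaction to a differently charged partner. The bond being made can be the same while the rate changes greatly, and dissolved salt can start to matter, possibly because it shields charges from one another.

In your peptides, the cysteine's carboxyl group is tied up in an amide, whereas free penicillamine has a carboxylate. A few millimolar in your storage buffer would therefore probably leave the site unfinished, and you might write off the mutant for giving no shifts.

The working conditions are empirical: this slow condensation needs added salt as well as concentrated aminothiol, and tends to stop at one addition below 100 mM. Exchange the conjugate into 50 mM Tris-HCl with 300 mM NaCl. Keeping those final concentrations, incubate 50 µM protein with 0.5 M penicillamine and 10 mM TCEP, adjusted to pH 7.5, for 30 minutes at 25 °C. Each condensation adds 132 Da, so return to your NMR buffer once the mass is 264 Da above that of the starting conjugate.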